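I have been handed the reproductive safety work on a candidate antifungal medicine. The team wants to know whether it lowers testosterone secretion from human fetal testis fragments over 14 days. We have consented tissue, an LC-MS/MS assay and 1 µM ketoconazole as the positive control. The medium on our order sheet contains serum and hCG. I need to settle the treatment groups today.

My biggest worry is falsely clearing this drug. Stimulation by hCG may compensate for a partial enzyme block, making even ketoconazole look inactive. These fragments should produce measurable testosterone on their own, so I will keep the serum and omit hCG and LH.

Each donor will supply vehicle, candidate and ketoconazole groups, matched at 0.1% DMSO. A fourth group gets 1 IU/mL hCG solely to demonstrate responsiveness. I will change all medium every 48 hours, pool it by fragment, and assay testosterone and androstenedione. Percentage inhibition is 100 × (1 − treated/same-donor vehicle mean), tested in pairs within age bands.

Ketoconazole should remove about two thirds of testosterone output in young tissue and nearer a third in older tissue. If that control fails, a negative for our candidate tells me nothing. I also need cord histology, cleaved PARP and BrdU to distinguish inhibition from damage.

Findings on hCG interference vary between labs, so I will pilot vehicle and ketoconazole both with and without it before fixing the screen.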